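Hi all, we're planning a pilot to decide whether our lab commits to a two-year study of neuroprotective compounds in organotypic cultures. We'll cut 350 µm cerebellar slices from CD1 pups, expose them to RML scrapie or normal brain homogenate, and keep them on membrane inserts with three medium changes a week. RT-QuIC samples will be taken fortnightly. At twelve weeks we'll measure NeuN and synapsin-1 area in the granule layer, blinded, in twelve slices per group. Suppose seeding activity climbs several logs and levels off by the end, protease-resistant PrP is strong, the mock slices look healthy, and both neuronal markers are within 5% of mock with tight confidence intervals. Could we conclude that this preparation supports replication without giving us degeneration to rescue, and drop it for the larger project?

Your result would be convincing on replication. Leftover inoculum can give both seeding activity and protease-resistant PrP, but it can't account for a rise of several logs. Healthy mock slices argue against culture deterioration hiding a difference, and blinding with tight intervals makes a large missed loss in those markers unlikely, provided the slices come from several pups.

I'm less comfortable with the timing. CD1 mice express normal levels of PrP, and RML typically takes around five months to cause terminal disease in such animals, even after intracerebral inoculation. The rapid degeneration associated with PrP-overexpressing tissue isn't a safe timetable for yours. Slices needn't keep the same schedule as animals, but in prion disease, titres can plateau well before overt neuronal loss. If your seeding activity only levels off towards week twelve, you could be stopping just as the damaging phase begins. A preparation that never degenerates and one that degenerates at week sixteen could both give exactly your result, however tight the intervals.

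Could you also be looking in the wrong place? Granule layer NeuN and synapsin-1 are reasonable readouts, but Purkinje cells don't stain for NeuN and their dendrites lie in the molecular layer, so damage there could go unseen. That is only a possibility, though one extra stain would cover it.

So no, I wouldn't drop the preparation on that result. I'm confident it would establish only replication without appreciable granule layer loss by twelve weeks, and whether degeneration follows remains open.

The replacement endpoint has to be late enough that a second negative would really change your mind. If you stop just as loss begins, the difference will be small and you'll face the same ambiguity after a longer wait. You need a harvest some weeks beyond the likely onset, and two late harvests would also show whether the gap is widening, which matters if compounds are to slow it.

I can't calculate that onset from a seeding curve. Limited experimental evidence indicates that wild-type slices lag about as much as the mice do, with granule layer loss first becoming measurable at around twenty weeks. Healthy slices can be maintained for a further month, so twenty weeks should be your first late look and twenty-four your deciding one. Those dates are approximate and apply to this tissue and prion strain.

Set up enough additional slices now for twelve infected and twelve mock at each of those times, and include calbindin alongside your two markers. Count a late null only if the age-matched mocks are still in good condition. Make the two-year decision on the twenty-four-week comparison.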